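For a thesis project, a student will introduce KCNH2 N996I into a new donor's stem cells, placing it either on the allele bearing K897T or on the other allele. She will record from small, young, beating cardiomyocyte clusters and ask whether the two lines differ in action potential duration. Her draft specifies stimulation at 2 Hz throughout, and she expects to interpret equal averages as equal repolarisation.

**1. Why would equal averages leave her question open?**

Pacing can miss a duration difference present during spontaneous beating, probably because the pulse comes before a difference in take-off voltage develops. This happens with these alleles in immature clusters of one background, so she should check her new donor. In addition, slow repolarisers can fail to follow from about 2 Hz, removing long durations from her averages.

**2. Would simply stimulating more slowly solve it?**

Moving to about 1 Hz reduces the risk of dropout, but even 0.2 Hz, where intrinsic beating permits it, does not necessarily expose a hidden difference. She needs the unstimulated beats themselves.

**3. What should replace her draft?**

She should prespecify spontaneous and paced duration at 90% repolarisation, correcting for two tests. Using perforated patch without holding current, she should first average at least ten consecutive spontaneous beats for duration, cycle length, take-off potential and upstroke velocity. If the longer line is slower, she should compare overlapping cycle lengths. She should then repeat the measurements near 1 Hz and present both results with the fraction captured.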